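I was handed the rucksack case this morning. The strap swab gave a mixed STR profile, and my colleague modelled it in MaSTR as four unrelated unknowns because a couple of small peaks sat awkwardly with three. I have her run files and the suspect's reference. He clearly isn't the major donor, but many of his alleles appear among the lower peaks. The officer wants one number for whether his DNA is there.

Mixtures arise from people each leaving a share of DNA, so a real donor occupies the same component at every locus. I need to multiply his likelihood ratios (LRs) across loci within each position, then average those products. That is MaSTR's Overall LR, despite the "sub-sub-source" label.

The tempting Simple ("sub-source") LR doesn't hold position fixed. If her fourth contributor is surplus, I'd expect it to exceed 1 even for strangers, while Overall should stay below or near 1. I'll report Overall at both counts and, since the evidence is thin, check simulated non-contributors too.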